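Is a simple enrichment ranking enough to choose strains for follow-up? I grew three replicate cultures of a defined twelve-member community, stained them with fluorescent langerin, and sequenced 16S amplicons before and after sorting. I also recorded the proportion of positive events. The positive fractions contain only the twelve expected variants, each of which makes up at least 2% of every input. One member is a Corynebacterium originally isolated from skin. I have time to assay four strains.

Yes, go ahead. A ranking misses candidates when taxa recur in positive fractions but go undetected in the input, leaving no denominator. Those need their own unscored list and culture tests. All your variants are well measured before sorting, so that list would be empty.

For each replicate, calculate f × p / u, where f is the proportion of positive events, and p and u are the strain's relative abundances after and before sorting. Average the scores, treating Corynebacterium like any other member, and test the top four with mannan and EGTA inhibition controls.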